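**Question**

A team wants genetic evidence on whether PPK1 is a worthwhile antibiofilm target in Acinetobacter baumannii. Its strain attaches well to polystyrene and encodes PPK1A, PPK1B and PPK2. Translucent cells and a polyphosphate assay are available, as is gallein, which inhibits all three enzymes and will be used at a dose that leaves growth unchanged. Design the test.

**Model answer**

Slower growth could masquerade as biofilm inhibition, but the chosen dose excludes that. The harder issue is that several enzymes perform one reaction. Disrupting one can drain the shared product while another continues to support the phenotype. Choosing a mutant for its low polyphosphate could therefore understate what an inhibitor would achieve.

Specifically, PPK1B loss can reduce polyphosphate yet spare biofilm, and PPK1A loss can do the opposite. This is unexplained, and findings differ between laboratories, so the team must check it.

Test a mutant of each gene for polyphosphate and biofilm, whatever the first assay shows. Combine mutations if no single one affects biofilm. Give the parent and all mutants vehicle or gallein, and fit genotype, treatment and their interaction. The relevant mutant should resemble the treated parent and fall no further with gallein, while staying above the assay's floor. Confirm that assignment by complementation.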